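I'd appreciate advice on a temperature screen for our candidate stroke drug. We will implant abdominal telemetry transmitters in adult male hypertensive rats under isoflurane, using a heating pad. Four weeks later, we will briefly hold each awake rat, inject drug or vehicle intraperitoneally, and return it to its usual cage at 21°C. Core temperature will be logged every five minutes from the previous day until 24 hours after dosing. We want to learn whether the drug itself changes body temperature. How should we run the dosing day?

Most people would leave the rats in their usual cages and compare the drug and vehicle traces, and that is right here. Cooling of 2–3°C can occur within about an hour of waking from isoflurane surgery in an unwarmed cage, even with vehicle. Warm the cages for that reason on implantation day. Your dosing comes four weeks later and involves no anesthesia, so there is no postoperative dip to guard against.

Confirm that the rats have healed and show a stable daily temperature rhythm. Randomize them to drug or vehicle, dose at the same time of day, and handle both groups identically, since handling can briefly raise temperature. Keep the room steady and record the air temperature beside the cages.

For each rat, subtract the reading at the same clock time on the previous day. Compare those changes between groups, treating the rat as the unit of analysis, and plot the absolute temperatures too. Run the screen in ordinary unheated cages, and interpret a clear difference from vehicle as an effect of the drug.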